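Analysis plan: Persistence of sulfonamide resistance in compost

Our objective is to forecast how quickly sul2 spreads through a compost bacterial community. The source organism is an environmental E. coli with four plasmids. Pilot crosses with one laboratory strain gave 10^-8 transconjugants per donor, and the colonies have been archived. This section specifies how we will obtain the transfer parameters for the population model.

The natural first choice is to fit one rate to the pilot counts. However, such rare transfer may combine rearrangement with fast subsequent conjugation, and recovered products can differ even between recA⁻ E. coli recipients. We will therefore cross shared donor cultures with three recipient lineages and characterize plasmids in 25 colonies from each. Because support for recipient effects is inconsistent, we will check agreement between lineages. Each product will be transformed into one plasmid-free host and re-mated with common and original recipients. If frequencies jump, we will model formation and spread separately, without treating colony proportions as natural rates.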